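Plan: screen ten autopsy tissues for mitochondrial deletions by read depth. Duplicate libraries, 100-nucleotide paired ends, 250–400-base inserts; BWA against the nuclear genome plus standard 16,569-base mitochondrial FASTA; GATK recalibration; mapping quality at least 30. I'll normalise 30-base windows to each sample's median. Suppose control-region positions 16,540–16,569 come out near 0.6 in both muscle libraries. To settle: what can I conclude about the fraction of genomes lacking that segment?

The molecule starts as a circle, in which position 16,569 is joined to position 1. Shearing and library preparation preserve that junction in many fragments, and sequencing reads straight across it. The reference FASTA, however, is linear, and the window in question is its last 30 bases.

Most 100-nucleotide reads covering this window also run across the artificial break. Depending on the BWA mode, they are clipped, split, assigned to the start of the reference or left unmapped. Their mates may appear about 16 kilobases away, and further reads can be lost to pairing or mapping quality filters. Median normalisation corrects none of this, so a 40% shortfall is readily produced with entirely intact genomes. Duplicate libraries reproduce it because they share the reference. Other tissues should show a dip too, although its size can vary with insert length and the abundance of D-loop DNA.

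A real deletion is conceivable in muscle, but the usual ones span kilobases and spare this region. One present in 40% of genomes should also yield abundant reads joining its two breakpoints.

Nothing can be concluded about the deleted fraction from this 0.6, and in particular it does not mean 40%. The likeliest cause is alignment loss at the end of the reference. All original reads should be realigned to a reference rotated by about 8,000 bases, where the window is expected to recover to roughly the level of its neighbours. Only a remaining deficit supported by breakpoint-spanning reads would justify estimating a deletion fraction.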